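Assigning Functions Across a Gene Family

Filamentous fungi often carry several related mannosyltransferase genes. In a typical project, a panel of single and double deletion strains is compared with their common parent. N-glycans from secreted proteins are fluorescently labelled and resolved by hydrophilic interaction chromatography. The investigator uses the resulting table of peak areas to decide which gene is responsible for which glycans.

A deletion can remove only a glycan that the parent is making, and what the parent makes depends on its medium. In *Aspergillus fumigatus*, Sabouraud broth supports detectable Och1-dependent glycans, whereas minimal medium leaves the wild type looking like the mutant. A whole panel grown in defined medium for a tidy baseline may therefore make functional genes seem irrelevant.

Begin by growing the panel in both media. Because the inducing ingredient is unknown and the evidence is limited to one strain background, try additional media for other family members. Deal with foreign glycans by sharing each batch across strains and carrying uninoculated medium through labelling. Where possible, restore each gene under a constitutive promoter.

Next, compare chromatograms within each medium. Assign a parental peak to a gene when deletion removes it, restoration returns it and the blank lacks it. Verify its identity by mass spectrometry and mannosidase digestion. A peak seen only under constitutive expression indicates a capable enzyme in a probably unused pathway. Uniform profiles call for expression checks and a closer look at the double mutants for redundancy.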